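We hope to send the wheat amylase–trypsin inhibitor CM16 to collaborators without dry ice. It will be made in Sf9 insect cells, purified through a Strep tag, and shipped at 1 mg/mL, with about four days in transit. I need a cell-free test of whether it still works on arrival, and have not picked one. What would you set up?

Notice that "still works" assumes a known job, and that what we know of this protein's job comes from the grain. Properties of a natural assembly do not always belong to a piece of it expressed separately. Partners, tags, sugars and folding can all differ, and a test for the inherited description may be negative from the outset.

CM16 normally sits in a mixed tetramer, so I suspect that yours could fail the obvious assays before it is even packed. Your collaborators would then blame the journey.

Its relatives show the risk. Recombinant CM3 from human cells inhibits neither α-amylase nor trypsin, and the same is true of 0.19, CM1 and CM3 from Pichia. Nobody has settled why, and insect amylase cannot be assumed to help. For human-cell CM3 the best readout is α-glucosidase inhibition, but that is one report on another subunit and host. Test a dilution series of fresh CM16 against α-glucosidase, amylase and trypsin, including known inhibitors, matched buffer and a mock Sf9 purification. If one shows dose-dependent inhibition, compare its IC50 before and after shipping. If none does, use circular dichroism and claim only that structure is preserved.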